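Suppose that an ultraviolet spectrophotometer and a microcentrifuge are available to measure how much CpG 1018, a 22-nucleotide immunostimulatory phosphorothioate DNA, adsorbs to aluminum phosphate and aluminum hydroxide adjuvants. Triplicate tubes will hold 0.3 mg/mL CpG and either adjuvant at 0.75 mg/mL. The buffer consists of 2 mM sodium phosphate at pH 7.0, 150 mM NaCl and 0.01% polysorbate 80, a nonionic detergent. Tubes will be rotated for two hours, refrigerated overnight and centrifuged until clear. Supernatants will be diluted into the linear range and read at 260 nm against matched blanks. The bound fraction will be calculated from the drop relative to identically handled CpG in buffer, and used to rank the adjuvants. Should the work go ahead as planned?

The calculation treats any CpG missing from the supernatant as bound, so loss to tube walls or precipitation would count as adsorption. At 0.3 mg/mL, however, there is far more DNA than the plastic could retain, and the identically handled reference accounts for that loss. Both adjuvants are poorly soluble at pH 7, leaving very little dissolved aluminum to precipitate roughly 0.9 mM of nucleotide. A free oligonucleotide of about 7 kDa will not sediment in a microcentrifuge, and its phosphorothioate backbone should be stable overnight.

In the other direction, stray absorbance could make binding look too low. Polysorbate 80 absorbs weakly at this concentration, and leftover particles scatter light, but centrifugation and matched blanks address both. With one absorbance unit corresponding to about 33 µg/mL, our starting CpG would read around nine over a centimetre path. A residual background of a few hundredths before dilution would therefore shift the bound fraction by less than one percentage point.

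Phosphate deserves a closer look, because it competes with the DNA backbone for aluminum sites and reduces the positive charge on aluminum hydroxide. At 2 mM it may well lower binding. That would be a real property of this formulation, though, and the assay would measure it correctly. Aluminum phosphate is already negatively charged at pH 7 and tends to repel DNA, whereas aluminum hydroxide has many more exchangeable surface hydroxyls, so this modest phosphate level is unlikely to erase their difference.

We could also lose the ranking if both adjuvants removed all the CpG. We are offering 0.4 mg per milligram of adjuvant, a substantial load that aluminum phosphate is very unlikely to exhaust. Two hours of mixing followed by an overnight hold also gives adsorption ample time.

The work should go ahead as planned, and we can be quite confident that the drop in absorbance will rank the adjuvants fairly in this buffer.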